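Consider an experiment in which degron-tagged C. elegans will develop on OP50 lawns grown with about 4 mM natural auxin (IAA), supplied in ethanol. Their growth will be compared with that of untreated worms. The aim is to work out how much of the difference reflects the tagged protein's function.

Begin with 1 mM water-dissolved potassium naphthaleneacetate (K-NAA), piloted beside IAA. To see why, assume that effects add, so the observed difference equals depletion plus food plus direct chemical effects.

The food term matters because, near 4 mM, lawns fare worse on ethanol-dissolved IAA or naphthaleneacetic acid than on K-NAA. Assuming untagged worms share the last two terms, subtracting their auxin-minus-solvent difference from the tagged strain's isolates depletion.

The phenotype can still vary between auxins, with neither consistently stronger. Calculate it for both before accepting a weak or absent effect.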